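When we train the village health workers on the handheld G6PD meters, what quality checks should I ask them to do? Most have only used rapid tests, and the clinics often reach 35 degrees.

Teach a short routine built around controls, heat and sample handling. These figures are for the SD Biosensor STANDARD G6PD, so confirm them against your insert.

- Each day, log the temperature and check expiry dates and the code chip. The meter operates at 15 to 40 degrees, but strips need storage at 2 to 30, so provide a cool box and small, frequent deliveries.
- Run the check strip and both control levels with each new lot or delivery, after a dropped meter or heat exposure, and regularly in between (I'd start weekly). If a control fails twice, stop and call the supervisor.
- For each test, let supplies reach room temperature and open the pouch just before use. Mix 10 microlitres of blood into the buffer, then transfer 10 with a fresh collector. This step is new to rapid test users, so practise it most.
- Record both G6PD and haemoglobin. Repeat deficient, borderline or implausible results, and refer anyone with haemoglobin below 7 g/dL. Without a valid result, treat the blood-stage infection but hold primaquine or tafenoquine.

Sign workers off after about five correct observed tests, and watch them again a month later. Give each a picture card with the national cutoffs and a reminder to stop primaquine and refer urgently for dark urine, jaundice or breathlessness.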